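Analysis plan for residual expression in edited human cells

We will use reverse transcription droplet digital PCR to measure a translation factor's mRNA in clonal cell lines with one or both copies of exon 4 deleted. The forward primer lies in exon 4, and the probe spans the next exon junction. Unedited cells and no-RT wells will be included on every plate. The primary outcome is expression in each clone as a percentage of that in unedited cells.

Assay specificity will be settled before droplets are counted. A transcribed retrocopy can retain both primer sites and the probe junction, making a complete knockout appear to express the gene. No-RT wells cannot reveal this, because the signal comes from RNA.

We will first search reference and alternative human assemblies with the spliced mRNA for intronless matches, including those inside other genes. Copies absent from expression databases will still count as candidates. If none matches the assay, we will use it unchanged.

Otherwise, we will align the copies with the parent and redesign the primers so that their 3' ends fall on differences, keeping one in exon 4. We will test discrimination on pure parental and copy templates. Any product from homozygous deletions will be amplified in bulk and cloned, and several sequences will be assigned to genomic loci. Parental sequence will trigger checks for contamination, misgenotyping and incomplete deletion.

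Using only the validated assay, we will report 100 times each clone's target-to-reference-gene ratio divided by the same ratio in unedited cells. Evidence on the frequency and size of retrocopy signals is thin, so we will assume no standard background. Primers flanking the deletion will test separately for exon skipping.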